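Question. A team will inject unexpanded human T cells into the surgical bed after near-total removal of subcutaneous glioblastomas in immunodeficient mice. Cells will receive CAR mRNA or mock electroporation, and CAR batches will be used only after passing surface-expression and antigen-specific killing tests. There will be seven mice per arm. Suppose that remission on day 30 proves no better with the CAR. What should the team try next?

Model answer. Failed transfection is the usual suspect, but the release tests exclude it. More telling is that benefit is defined solely against another intervention. A comparator that drives the same outcome shrinks the apparent effect, and can erase it. In E. coli, for example, the arabinose that induces CRISPR silencing can itself turn down a sugar-utilization gene, probably by catabolite repression, so matched controls have little activity left to lose.

Here mock cells may leave few tumors for the CAR to cure, inviting a false verdict of inactivity. Although the evidence is slight and the mechanism unsettled, unexpanded mock cells can produce about 80–100% remission after such surgery.

The team should therefore repeat with tumor burden on days 2–8 as the primary endpoint. It should image luciferase-labeled tumors postoperatively and every two days, adding saline and irrelevant-CAR arms. Expanding cells for about five days is worth trying, as it reduces control remission. The window rests on two expanded doses, so other regimens need piloting. A specific CAR should pull ahead of both T cell controls within that window.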